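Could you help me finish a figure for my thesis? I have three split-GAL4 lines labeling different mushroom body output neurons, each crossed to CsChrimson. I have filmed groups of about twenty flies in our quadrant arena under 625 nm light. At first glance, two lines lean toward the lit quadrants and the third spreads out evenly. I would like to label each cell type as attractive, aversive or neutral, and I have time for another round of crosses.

A quick test against zero could give all three cell types the wrong label. Empty split-GAL4 flies carrying the effector can be reproducibly attracted to red light. If yours are, the first two lines may just share that attraction, and the third may be aversive enough to cancel it. Extra replicates cannot remove this bias, so spend your remaining crosses as follows.

1. Repeat your crosses, and add one between the same CsChrimson stock and a line carrying both enhancerless hemidrivers, ideally at matching insertion sites. This step matters most. Don't substitute conventional empty GAL4, which can be indifferent when the split control is attracted.

2. Give all four genotypes the same rearing, retinal and light intensity, and interleave them each day. Decide now how small an effect you would call negligible.

3. Run 30 seconds each of acclimation, light, rest and light in the opposite quadrants. The swap removes positional bias but leaves light preference untouched.

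4. Calculate PI = (flies in light − flies in darkness) / all flies. Average the final five seconds of both light periods, giving one value per group.

5. For each line, calculate ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of independent groups. Correct for the three comparisons.

6. Label reliably negative differences as relative avoidance and reliably positive ones as relative approach. Reserve "neutral" for a confidence interval wholly inside your margin.

7. Plot time courses alongside the control's, and check its stability across days. Confirm hits with other drivers, ideally on a second rig, and inspect brain and nerve cord for stray expression. If nothing differs, verify stimulation with a known effective driver.

The evidence for control attraction is narrow, and its cause is unsettled. If your control sits tightly at zero, your first impressions may hold.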